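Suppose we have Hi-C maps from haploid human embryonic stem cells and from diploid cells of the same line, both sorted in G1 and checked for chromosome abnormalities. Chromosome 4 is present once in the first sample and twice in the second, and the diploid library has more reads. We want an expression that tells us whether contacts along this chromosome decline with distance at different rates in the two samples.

Downsample the raw cis counts to equal coverage, so that filtering and noise affect both maps alike. To see why this suffices, write the expected signal at separation s as

P(s) = k[nC(s) + T(s)],

where k reflects sequencing depth, n is copy number, C describes contacts within one copy and T describes contacts between homologs.

Where homologs pair somatically, as in flies, T is substantial, and removing the partner probably changes C as well by letting the fibre bend more freely. That situation needs a separate pairing control. These cells are human, however, so their homologs normally lie apart. T is negligible at short and intermediate separations, and neither sample has a partner constraining C.

Taking logarithms leaves

log P(s) ≈ log(kn) + log C(s).

Copy number and depth therefore enter only the intercept. Balance each chromosome separately without the first two diagonals, take the median at each separation, and fit a line over a shared linear range. A slope difference exceeding replicate variation can be read directly as a difference in folding.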